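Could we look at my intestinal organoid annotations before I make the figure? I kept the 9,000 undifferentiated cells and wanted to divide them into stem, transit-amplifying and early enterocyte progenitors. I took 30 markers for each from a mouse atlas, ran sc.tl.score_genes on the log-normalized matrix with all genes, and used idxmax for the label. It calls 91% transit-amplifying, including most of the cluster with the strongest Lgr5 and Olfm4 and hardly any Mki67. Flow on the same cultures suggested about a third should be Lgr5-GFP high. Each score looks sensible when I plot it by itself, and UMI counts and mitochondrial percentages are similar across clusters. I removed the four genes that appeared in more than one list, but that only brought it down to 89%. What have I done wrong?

The trouble is almost certainly using idxmax on score_genes scores. Its controls come from broad expression bins that poorly match abundant genes, so each list gets its own offset and transit-amplifying (TA) can win even where the stem score peaks. Removing overlaps doesn't change that.

1. Confirm it by plotting all three scores by cluster on one shared axis. In the Lgr5/Olfm4 cluster, stem should peak yet still sit below TA.

2. Rescore the 9,000 cells together with Adjusted Neighborhood Scoring (ANS), available in Python. It gives each marker 100 controls matched to its mean expression and drops markers among the 50 most expressed genes. Check that each score averages near zero and repeat idxmax. Call cells intermediate when the top two are close, and check that nearby cutoffs give a similar picture.

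3. Inspect the TA list. Drop ribosomal and housekeeping genes, and score cell cycle separately, because organoid stem cells also divide.

4. Atlas lists may fit organoids imperfectly, so validate with a dot plot of Lgr5, Olfm4, Ascl2 and Smoc2 for stem, Mki67 and Top2a with low stem markers for TA, and Alpi and Fabp1 for early enterocytes.

If the labels still disagree with the markers, annotate whole Leiden clusters for the figure. Your Lgr5/Olfm4 cluster is already a defensible stem call.

Use the flow result only as a rough check. GFP persists in early daughters, and ANS scores are relative to the cells included, so getting a third wouldn't itself validate the labels.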